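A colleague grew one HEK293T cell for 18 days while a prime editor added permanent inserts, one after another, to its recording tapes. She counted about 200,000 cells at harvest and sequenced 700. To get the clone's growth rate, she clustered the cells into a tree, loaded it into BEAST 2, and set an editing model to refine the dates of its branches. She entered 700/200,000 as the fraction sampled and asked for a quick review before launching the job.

The main change I recommend is to let the topology move. Re-dating a frozen clustering tree can more than double the growth estimate. The likely reason is that wrongly grouped cells share few leading edits, which pushes their ancestors toward day zero and mimics fast expansion.

Infer topology and times together in SciPhy, with the origin at 18 days, per-tape editing rates and unequal insertion probabilities. If a run of up to about two weeks is too costly, build UPGMA from order-aware distances, multiply all branches by 18 divided by the root height, and fit a birth-death-sampling model without altering those times. That interval will omit tree uncertainty.

She should also estimate the sampling fraction, keeping 0.0035 for a comparison run, since imposing the counted value can bias growth.

She should report r, birth minus death, with its interval. Evidence on the size and direction of these biases is thin, so she should check that exp(18r) is near 200,000 and that ln(2)/r is a believable doubling time for her line.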